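**Handout: markers and their owners**

A hurried reader of a flow cytometry plot would call every CD3-positive cell a T cell. However, natural killer cells take on this surface protein while touching activated T cells. Identifying them correctly requires their own markers, or a dye applied before mixing.

A second example comes from nanovials, tiny cups that each hold a cell and trap its secreted antibody. During loading, antibody floats between cups and makes non-secretors score positive, unless a soluble blocker intercepts it. In each example, something detachable is mistaken for its source.

**Exercise**

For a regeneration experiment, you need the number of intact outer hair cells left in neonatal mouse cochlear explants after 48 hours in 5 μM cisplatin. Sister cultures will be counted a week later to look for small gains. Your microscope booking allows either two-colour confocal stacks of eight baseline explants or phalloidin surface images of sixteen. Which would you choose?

**Solution**

The hair bundle corresponds to CD3 or the antibody, and the cell body to its source. Cisplatin can leave a bundle behind when the body is lost, so surface images inflate the baseline. If those remnants disappear during the week, their loss could mask a real gain. Doubling the sample only makes the biased number more precise.

Choose the stacks. Nothing is drifting here for a blocker to catch, so use a second marker, as with the killer cells. Pair phalloidin with an antibody against myosin VIIa, and examine separate planes instead of projections. At both time points, count a bundle only when it belongs to a labelled body, and list bodies without bundles separately.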